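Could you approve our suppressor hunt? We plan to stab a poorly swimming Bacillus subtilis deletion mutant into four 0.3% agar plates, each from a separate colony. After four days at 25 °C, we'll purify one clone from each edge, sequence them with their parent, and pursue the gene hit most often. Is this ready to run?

Siblings are the usual concern, but your separate starting colonies take care of that. My hesitation is that your selection can be won in two ways: by repairing the defect, or by getting better at the test itself. Under such selection, general improvements may pile up in one gene while repairs scatter over many.

An expanding edge rewards any faster spreader, so your top gene could be unrelated to the deletion. This probably happens in Listeria, where even motile wild type acquires flagellar switch mutations within days. In Bacillus it is a suspicion that needs a control.

A gene mutated in all four clones may simply reflect adaptation to soft agar. Take two independent wild-type colonies through the same four days, purify their edges even if they look normal, and sequence them with their own parent. Subtract each parent's variants, and treat genes hit in both backgrounds as probable assay adaptations. Then group the mutant-only changes by pathway, and pursue those expected to counteract your deletion.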